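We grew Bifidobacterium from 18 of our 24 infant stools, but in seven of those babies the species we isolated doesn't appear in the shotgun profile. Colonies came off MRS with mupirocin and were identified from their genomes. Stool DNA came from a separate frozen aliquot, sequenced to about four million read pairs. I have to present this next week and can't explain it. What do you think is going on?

My best bet is that culture is simply more sensitive than your sequencing. Mupirocin plates can recover a species at a millionth of the community, whereas four million pairs gives a practical limit of roughly 0.01 to 0.1%. However, bifidobacteria often dominate infant stool, so check what those seven profiles do contain.

1. If there is little Bifidobacterium, or an unrelated species dominates, you probably cultured a minority member. Species-specific qPCR should find it.
2. If a close relative appears, suspect naming, especially if your species never appears in any profile. B. infantis is often reported as B. longum, and B. catenulatum and B. pseudocatenulatum can be confused. Marker-based profilers such as MetaPhlAn can also disagree with whole-genome identification. Run your isolate reads through the same profiler, database and settings, and look for that label in the stools.
3. If bifidobacteria are low throughout despite heavy growth, suspect poor lysis and re-extract with bead beating.
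4. If an isolate matches another baby's reads almost perfectly, check for swapped labels.

Before presenting, check read counts after host removal, then map all 24 metagenomes against your dereplicated isolate genomes together, requiring 95% identity. Reads scattered across a genome support presence, while a few pileups suggest shared genes. Colony counts help too, since a million per gram in a community of a hundred billion would be missed.

For the talk, show the mapping for each baby and describe unresolved cases as "cultured, but not detected at this sequencing depth".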